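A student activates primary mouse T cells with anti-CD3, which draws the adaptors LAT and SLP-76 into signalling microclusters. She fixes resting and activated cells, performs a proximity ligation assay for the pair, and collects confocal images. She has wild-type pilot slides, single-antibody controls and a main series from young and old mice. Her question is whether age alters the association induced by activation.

The telling detail is that activation packs these proteins into clusters.

**1. Why might spots per cell mislead her?**

Clustering can yield bigger spots without yielding more, so an unchanged count need not mean unchanged association. One untested explanation is that neighbouring amplification products merge. Even for the clustering pair STIM1 and Orai1, laboratories disagree on whether counts rise, so she must check how her own pair behaves.

**2. What should she extract from the images?**

She needs count, area and integrated intensity for each independently outlined cell. After subtracting background, she applies one threshold per experiment, set from single-antibody controls and retaining resting spots. She runs Fiji's Analyze Particles, excluding tiny noise but using no watershed, shape filter or tight upper size limit. Mean spot area equals total positive area divided by count, and is undefined in cells without spots.

**3. Which measure should decide the age comparison?**

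It should be the one that most consistently distinguishes activated from resting cells in her pilot, selected before she opens the main series. She then compares its activation-induced change between ages across independent experiments, with amplification times matched because they also affect size.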